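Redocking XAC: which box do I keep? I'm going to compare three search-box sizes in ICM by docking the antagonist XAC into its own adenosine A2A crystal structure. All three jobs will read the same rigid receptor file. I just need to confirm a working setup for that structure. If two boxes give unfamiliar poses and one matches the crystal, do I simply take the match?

Most people would take the match, and here they'd be right. Crystal likeness misleads when you choose among A2A or β2-adrenergic pockets remodeled around a ligand for ICM screening, where some oddly posed models retrieve binders better than the crystal does. Your jobs share one rigid receptor, so there is no alternative pocket to lose. Calculate the heavy-atom root-mean-square deviation between each top pose and crystallographic XAC, without realigning the ligand. Keep the box that lands within about 2 Å and proceed.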